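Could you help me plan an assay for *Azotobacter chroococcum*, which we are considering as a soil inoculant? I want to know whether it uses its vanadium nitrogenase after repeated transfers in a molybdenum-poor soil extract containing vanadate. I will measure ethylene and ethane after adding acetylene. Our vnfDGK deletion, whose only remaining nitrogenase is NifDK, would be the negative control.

Test that control before building the assay around it. In *A. vinelandii*, prolonged Mo starvation with vanadate leaves a mutant lacking both alternative nitrogenases making about as much ethylene and ethane as its parent. This is not established for your species or extract, but if it occurs, subtracting the mutant would erase real activity.

Confirm your deletion by PCR, carry both strains through the same transfers, and measure cellular Mo by ICP-MS. Then assay derepressed mutant and parent in your vanadate-containing extract, each with and without 1 µM Mo. Give cell-free extract the same acetylene to establish background. Check with standards that you could see ethane at around half a percent of the ethylene, the rough level in starved *A. vinelandii*. Blot for NifDK, VnfK and VnfG as well, to see which proteins each culture contains.

If the unsupplemented mutant stays at background while its parent is active, keep it as your control in that extract. If it is active, drop it as a blank and make no claim about Vnf from ethane alone.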